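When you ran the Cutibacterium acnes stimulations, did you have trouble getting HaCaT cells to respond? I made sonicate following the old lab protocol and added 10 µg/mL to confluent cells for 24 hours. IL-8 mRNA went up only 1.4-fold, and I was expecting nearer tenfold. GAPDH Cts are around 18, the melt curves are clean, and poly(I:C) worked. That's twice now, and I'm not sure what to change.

I haven't run experiments myself, but weak HaCaT responses are plausible here. C. acnes signals largely through TLR2, which can be low in HaCaT, and poly(I:C) doesn't test that pathway.

Next time, use cells at about 70% confluence, in low serum overnight. Compare Pam3CSK4 at 1 µg/mL with sonicate at 10, 50 and 100 µg/mL. Collect RNA at 4 to 6 hours, since you may be missing the peak, and medium at 24 hours for IL-8 ELISA.

If only Pam3CSK4 works, suspect the sonicate. Check whether the protocol discards the pellet, which contains active wall material, and try unclarified sonicate or live bacteria at 10 to 100 per cell. If neither works, move to another HaCaT stock or primary keratinocytes.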